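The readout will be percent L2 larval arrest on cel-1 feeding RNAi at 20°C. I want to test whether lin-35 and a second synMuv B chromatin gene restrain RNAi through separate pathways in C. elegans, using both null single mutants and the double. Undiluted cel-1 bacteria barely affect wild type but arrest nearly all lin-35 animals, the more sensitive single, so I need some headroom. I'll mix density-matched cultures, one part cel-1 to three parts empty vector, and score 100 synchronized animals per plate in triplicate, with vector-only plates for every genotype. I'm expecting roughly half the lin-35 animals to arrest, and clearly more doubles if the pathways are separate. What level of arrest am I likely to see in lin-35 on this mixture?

The expectation of half arrest requires a quarter-strength mixture to fall near the midpoint of the lin-35 dose-response curve. The only measured point is nearly complete arrest at full strength, which establishes neither the midpoint nor the slope.

Matching densities makes the initial fraction of cel-1 bacteria about 25%, and vector-only plates account for arrest caused by genotype alone. Three hundred animals give a binomial standard error of about three percentage points near 50%, before plate variation. Mixing, background and counting are therefore reasonably covered, leaving the relationship between dose and phenotype.

Even a proportional response would give only about 25% arrest. Reaching half requires the undiluted food to be well into saturation, or the response to decline gently. Arrest, however, is a threshold outcome. The cel-1 gene encodes the mRNA capping enzyme, and a larva should stop at L2 only if that activity falls far enough, early enough. Synchronized, genetically identical animals will have similar thresholds, so a modest loss of silencing can let most of them pass that stage together, even if they subsequently grow slowly.

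There is also little evidence of dose to spare. Undiluted bacteria barely affect wild type, suggesting a weak trigger for this phenotype, which lin-35 sensitization carries over the threshold in nearly all animals. A large reserve of sensitivity is possible, but removing three quarters of the trigger could readily cancel that advantage.

This would change what the experiment can show. If lin-35 falls to background, the less sensitive single should do so too, and the double could remain below threshold despite a real increase in RNAi. Strong arrest in the double would still be informative, but an absence of arrest could not distinguish a shared pathway from an inadequate dose.

The best expectation is therefore well under half arrest in lin-35, plausibly close to none, although the actual figure must be measured. The fixed mixture should be replaced by a short titration on lin-35, using 100%, 75%, 50%, 25% and 12.5% cel-1 bacteria alongside vector alone. All genotypes should then be compared at the mixture giving intermediate arrest.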